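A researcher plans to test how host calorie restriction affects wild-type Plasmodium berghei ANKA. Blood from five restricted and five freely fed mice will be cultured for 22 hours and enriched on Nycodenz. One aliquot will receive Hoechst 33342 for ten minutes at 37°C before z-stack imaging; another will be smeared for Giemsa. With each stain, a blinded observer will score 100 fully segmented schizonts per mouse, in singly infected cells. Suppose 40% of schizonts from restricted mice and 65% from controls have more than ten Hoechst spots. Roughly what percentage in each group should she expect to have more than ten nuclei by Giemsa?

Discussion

The conversion depends on whether one Hoechst spot and one Giemsa nucleus represent the same object. In a developing schizont they might not, because nuclei that are still dividing can appear lobed or connected. Here only fully segmented schizonts are scored, so each merozoite has its own compact nucleus. Restricting the count to singly infected cells also prevents two parasites from being added together.

Next, consider whether Hoechst adds or misses spots. Mitochondrial and apicoplast genomes contain far too little DNA to rival a nucleus, and an occasional host nuclear remnant would lie outside the parasite. Hoechst 33342 enters living cells readily and binds the AT-rich parasite DNA well. Ten minutes at 37°C is too short for appreciable further division, and mature P. berghei schizonts generally remain unruptured in culture, so that aliquot should not selectively lose its largest parasites.

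Geometry could matter more, since one preparation is intact and the other is flattened. Nuclei lying above one another would merge in a single fluorescence image, but z-stacks largely separate them, while smearing spreads them sideways. Any remaining undercount should be worst in crowded schizonts, where reading eighteen as sixteen does not alter the classification. Only errors across the boundary between ten and eleven matter, and neither method has an obvious large bias there.

Finally, Nycodenz might recover somewhat different parasites from restricted and freely fed mice. That could affect the interpretation of the diet effect, but both aliquots are taken after enrichment, so it cannot separate the stains. They do sample different cells, however. With 500 schizonts per group for each stain, counting error alone gives the difference between stains a standard error of about three percentage points.

She should therefore expect about 40% in restricted mice and about 65% in controls by Giemsa. Differences of five or six points from the Hoechst values would be unremarkable, and it is very likely that the gap between diets will persist at roughly the same size.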